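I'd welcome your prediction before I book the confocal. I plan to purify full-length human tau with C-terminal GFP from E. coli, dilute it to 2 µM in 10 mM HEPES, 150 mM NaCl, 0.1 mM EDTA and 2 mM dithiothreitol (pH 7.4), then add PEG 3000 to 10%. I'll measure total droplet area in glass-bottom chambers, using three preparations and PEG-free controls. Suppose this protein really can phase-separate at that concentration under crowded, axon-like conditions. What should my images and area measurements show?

Let's start with what drives condensation here. Tau has oppositely charged regions that attract one another, salt weakens those attractions, and PEG favours association through crowding. We are assuming that 2 µM protein can separate under crowded, axon-like conditions, so we need to ask whether this mixture differs enough to change that.

Could droplets depend on HEPES itself? At 10 mM it contributes little ionic strength beside 150 mM NaCl, and it is not a multivalent ion likely to bridge tau molecules. The pH is physiological, dithiothreitol limits disulfides, and EDTA removes trace metals that might promote clustering. Another buffer could shift the phase boundary, but a HEPES-only effect is unlikely and would contradict our premise. With 10% PEG providing substantial crowding, we have little reason to expect failure.

We also need to think about the glass. Droplets settle, fuse and spread, so the area at the bottom can grow without any more protein condensing. That can change the number considerably, but it should not erase the contrast with a droplet-free control. We can keep it comparable by using the same surface treatment, focal height, threshold and time after PEG addition. Since we have only about 0.15 mg/ml protein, the dense phase will occupy a tiny fraction of the volume, even if it looks abundant on the glass.

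We should see bright, round GFP-positive droplets, roughly one to a few micrometres across, appearing within minutes to tens of minutes against a dimmer background. Some should fuse or wet the glass while fresh. PEG-free controls should remain diffusely fluorescent, with droplet area near zero, and all three preparations should give clearly greater total area with PEG. The confocal session is worth booking as planned.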